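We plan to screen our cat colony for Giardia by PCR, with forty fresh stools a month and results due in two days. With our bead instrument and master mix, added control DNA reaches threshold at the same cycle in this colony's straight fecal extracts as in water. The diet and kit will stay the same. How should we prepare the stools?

Putting a dirty specimen into a sensitive reaction always makes me pause, because material that comes along with the target can suppress detection. Cat feces often do this after direct bead extraction, making light infections look negative. Washing them first in 2:1 chloroform:methanol can then win back three to four cycles.

But that gain depends on there being a delay to remove. Inhibitors would hold back your added DNA too, and it amplifies just as promptly in extract as in water. Your system is already coping with these samples.

So homogenize each stool, weigh out the amount the kit specifies, extract it directly, and run the PCR with your usual controls.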